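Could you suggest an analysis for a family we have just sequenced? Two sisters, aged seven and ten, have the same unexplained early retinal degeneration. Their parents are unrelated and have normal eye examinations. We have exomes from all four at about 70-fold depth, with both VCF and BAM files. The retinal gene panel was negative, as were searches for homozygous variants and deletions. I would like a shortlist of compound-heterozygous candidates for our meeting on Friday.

Exome genotypes are inferences from aligned short reads. Near homopolymers, slippage and uncertain alignment can leave an allele called in both daughters while its carrier parent is reported as homozygous reference. Requiring a paternal and a maternal call would then erase the gene without warning.

Start with the sisters, therefore. Across the whole exome, collect genes where they share two or more rare heterozygous coding or splice-region variants. Only then annotate parental origin. Put pairs with one allele from each side first, and keep those containing an allele called in neither parent.

Before Friday, view each such allele in all four BAMs, regardless of genotype quality. Compare depth, alternate reads, strand balance and adjacent indels. A parent whose reads look like the girls' is probably a carrier, whereas thin coverage leaves the question open. If unrelated exomes show the same pattern, suspect an artifact.

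Drop pairs for inheritance only when the reads justify it. Follow up the remainder with Sanger sequencing of the family and RNA testing of possible splice changes.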